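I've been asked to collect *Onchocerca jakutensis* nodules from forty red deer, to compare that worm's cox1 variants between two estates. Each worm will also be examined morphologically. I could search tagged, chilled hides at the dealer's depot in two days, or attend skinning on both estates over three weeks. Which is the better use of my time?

Picking up the wrong species is the natural worry, but morphology and cox1 will identify every specimen. What makes me pause is using only the part that gets pulled off the animal. That distorts a sample when the target stays attached to the remainder. *O. flexuosa* does just that, mostly remaining in the back fascia, which is why a species survey needs carcasses too.

My only target, though, is *O. jakutensis*, and in red deer its nodules adhere to the hide. Skinning sends the material I want to the depot.

I'll take the two days there. I'll search the inner surfaces, especially the lower back and thighs, and label each nodule by animal and estate for sequencing.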